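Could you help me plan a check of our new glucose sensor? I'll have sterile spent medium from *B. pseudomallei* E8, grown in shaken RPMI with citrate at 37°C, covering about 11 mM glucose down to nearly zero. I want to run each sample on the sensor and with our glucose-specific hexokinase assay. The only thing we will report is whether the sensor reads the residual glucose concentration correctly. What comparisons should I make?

A glucose reading from this medium tells you how much glucose remains, although more of the sugar's carbon may be present as gluconate. That matters when glucose loss is interpreted as carbon consumption, which calls for the fall in the two compounds' molar sum. You are validating the concentration itself, so your glucose-specific assay is the right reference.

1. Decide beforehand how much disagreement you can accept, particularly near zero.
2. Calibrate both methods, and include blanks and a known control.
3. Split samples from across the range and measure them in replicate by both methods on the same day.
4. Add known amounts of glucose to early and late spent medium and check recovery, as you would for any new sample matrix.
5. Plot sensor minus assay against the mean of each pair. Calculate the average bias and limits of agreement, and look for a trend with concentration.

There is no need to add a gluconate measurement. Accept the sensor if its agreement, repeatability and recovery meet your limits.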